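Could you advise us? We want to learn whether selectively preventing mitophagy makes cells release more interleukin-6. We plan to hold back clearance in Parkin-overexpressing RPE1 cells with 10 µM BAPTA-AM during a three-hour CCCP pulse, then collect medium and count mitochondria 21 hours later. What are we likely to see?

You're relying on a drug to interrupt just one of several connected processes. If it reaches another, their consequences become inseparable. Long bafilomycin treatment, for instance, is meant to stop lysosomal digestion but probably also holds cargo in the Golgi, obscuring where it normally goes.

Your cells should retain mitochondria, but partly because autophagy as a whole has stalled. I can't predict the interleukin response, and you might wrongly attribute any change to mitophagy.

In this line, 10 µM BAPTA-AM can suppress general flux. Start at 5 µM, which inhibits clearance without detectably impairing flux, though the evidence is limited. Bracket it with 2.5 and 10 µM, with and without CCCP. Blot LC3-II with and without 200 nM bafilomycin for two hours, and use a dose where the normalised difference resembles vehicle.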